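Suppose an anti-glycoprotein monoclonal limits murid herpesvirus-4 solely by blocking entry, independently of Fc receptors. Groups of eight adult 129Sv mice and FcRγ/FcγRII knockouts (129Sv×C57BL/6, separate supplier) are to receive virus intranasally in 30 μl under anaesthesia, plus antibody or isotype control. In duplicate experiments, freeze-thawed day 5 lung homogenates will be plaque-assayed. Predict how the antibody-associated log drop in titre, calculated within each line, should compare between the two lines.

An antibody that blocks entry acts by binding the virion and preventing attachment or membrane fusion. Its effect depends on its concentration and affinity, neither of which requires FcRγ or FcγRII. The knockouts also retain FcRn, the separate receptor that maintains IgG half-life, so antibody exposure over five days should be similar in the two lines.

The lines do differ in background and supplier, which might shift how well the virus grows in their lungs. However, each antibody group is compared with isotype controls of its own line, so a general difference in susceptibility cancels. As an illustration, falls from 10⁶ to 10⁴·⁵ and from 10⁵ to 10³·⁵ plaque-forming units are both drops of 1.5 logs. To change the prediction, background would have to alter the fraction of infection that the antibody prevents, or lower titres so far that treated mice reach the detection limit. Neither is likely here. The antibody meets the same viral target in both lines, and day 5 lung titres after inoculation under anaesthesia normally leave ample room to measure a fall. At that point the mice's own adaptive responses are also only beginning to contribute.

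The antibody should therefore produce about the same log drop in the knockouts as in the 129Sv mice, within experimental scatter, even if their absolute titres differ.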